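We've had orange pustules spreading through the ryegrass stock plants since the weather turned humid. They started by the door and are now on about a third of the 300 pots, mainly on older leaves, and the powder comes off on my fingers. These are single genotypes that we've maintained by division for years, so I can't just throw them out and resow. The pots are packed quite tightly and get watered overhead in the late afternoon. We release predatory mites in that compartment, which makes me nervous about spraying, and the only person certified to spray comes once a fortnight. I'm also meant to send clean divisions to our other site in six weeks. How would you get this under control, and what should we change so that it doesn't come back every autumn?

This is almost certainly rust, most likely crown rust, and you should be able to save every genotype. Switch now to morning watering at the base, space the pots and ventilate in the evening, because the spores need hours of leaf wetness to infect. Cut infected plants back to about 5 cm, bag the clippings on the spot and move those pots apart. Handle healthy plants first.

Book the next spray visit for all 300 pots. Use a triazole such as tebuconazole, then azoxystrobin a fortnight later, provided they are authorized for your glasshouse use. Both are generally fairly safe for predatory mites, but check the products with your supplier and avoid sulphur. If new leaves still develop pustules, spray again and look for lingering condensation.

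Take the divisions for shipping just after the first spray. Trim them hard, remove old leaves, and grow them in a separate, dry compartment, including them in the second treatment. Pustules take one to two weeks to show, so send only those that have stayed clean for three weeks, delay the rest, and ask the other site to quarantine them.

Each year, cut back and respace in late summer, mow the grass outside the door, which is the likely source, and inspect weekly. Drip or capillary watering is the best lasting investment, and duplicates kept elsewhere will protect irreplaceable genotypes.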